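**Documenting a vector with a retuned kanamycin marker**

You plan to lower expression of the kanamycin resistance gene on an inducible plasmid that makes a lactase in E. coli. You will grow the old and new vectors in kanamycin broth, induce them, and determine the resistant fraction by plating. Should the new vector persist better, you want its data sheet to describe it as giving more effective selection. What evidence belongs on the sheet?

Better persistence in kanamycin broth does not identify its cause, because editing a marker may change more than selection. In E. coli T7 cultures making GFP, a weakened ampicillin marker delays plasmid loss to much the same extent with no antibiotic in the culture. This has not been established for kanamycin markers, so check yours directly.

1. Grow and induce each vector both with and without kanamycin. This is the deciding comparison. Include uninduced cultures as a baseline.
2. Verify that the concentration used for each vector kills the plasmid-free host and gives full plating of carriers.
3. Plate at several times, going earlier if both vectors have mostly disappeared.
4. Divide selective counts by plain counts, and work out new minus old separately for the two broths.

An advantage that dwindles without kanamycin supports saying that selection contributes. An undiminished advantage might reflect a lighter burden, though this test cannot prove that. In that case, write on the sheet that retention improves independently of selection in the expression culture.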